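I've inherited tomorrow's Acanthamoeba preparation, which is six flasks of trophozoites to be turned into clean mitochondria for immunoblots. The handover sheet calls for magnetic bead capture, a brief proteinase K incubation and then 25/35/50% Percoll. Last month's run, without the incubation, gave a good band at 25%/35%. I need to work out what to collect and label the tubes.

My first instinct is to look at the same height, or higher if the beads come off. But beads don't determine the interface, and digestion can make these mitochondria sink, probably by cutting away light foreign membranes. I'll therefore expect them at 35%/50%.

Support for that comes from just one strain, so I'll spin an undigested portion alongside and label four tubes, one per interface per gradient. I won't discard anything until I've blotted for mitochondrial and contaminant markers. Sinking needn't mean breakage, and I'll check that an intermembrane-space protein stayed protected.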